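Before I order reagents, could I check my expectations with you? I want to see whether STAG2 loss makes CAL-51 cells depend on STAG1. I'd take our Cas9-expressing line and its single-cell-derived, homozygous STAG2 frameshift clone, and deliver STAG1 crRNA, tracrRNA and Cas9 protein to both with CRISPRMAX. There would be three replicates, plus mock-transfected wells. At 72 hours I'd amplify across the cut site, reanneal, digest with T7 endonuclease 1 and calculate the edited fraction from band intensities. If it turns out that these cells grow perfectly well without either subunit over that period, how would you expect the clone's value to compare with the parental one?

The T7 endonuclease assay was developed for mixed populations of edited alleles. It relies on varied indels forming heteroduplexes and on an otherwise uniform amplicon. These cells should meet both conditions: CAL-51 is near-diploid, and although the knockout is clonal at STAG2, its new STAG1 edits will arise independently in many cells. A pre-existing variant within the amplicon could add background, but the mock wells would reveal it.

Comparing two lines also assumes similar delivery and cutting. A single-cell clone could take up the reagents less well, mimicking loss of double-knockout cells. However, the lines share a background and guide, and supplying Cas9 protein reduces dependence on their own Cas9 expression. STAG2 loss is not expected to prevent lipid uptake or end joining. Modest clonal differences are plausible, but a convincing false depletion would need something like a halving of editing, which nothing here suggests. A neutral-locus guide would check this if a gap appeared.

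If cells lacking both subunits grow normally for 72 hours, nothing selectively removes edited alleles. The clone's edited fraction should therefore be about the same as the parental value, within the assay's rough precision, with mock wells near zero.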